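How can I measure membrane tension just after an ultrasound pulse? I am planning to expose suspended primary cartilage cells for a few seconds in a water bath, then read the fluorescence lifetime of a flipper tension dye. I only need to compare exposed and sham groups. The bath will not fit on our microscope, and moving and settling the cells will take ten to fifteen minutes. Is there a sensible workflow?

Try fixing the cells at the bath, because a short response could be over before you find focus. The dye is often treated as live-only, yet suspended MCF-7 cells stained alive with Flipper-TR still read longer than matched controls when fixed promptly after compression or swelling. For compression, the difference is about a tenth with fixation at one minute and vanishes with ten more minutes' delay. In all likelihood it reflects membrane tension when the fixative went in.

I would expect cartilage cells to retain a signal as well, but I would drop that view if an osmotic pair separated live and then overlapped or reversed after fixing. Start with that test.

1. Label living cells. For Flipper-TR, use 1 µM for 40 minutes at 37 °C.
2. Divide them between 1× and 0.5× PBS. At one time point, image half of each alive and fix the other half. Continue if the swollen cells have longer lifetimes both ways.
3. With freshly labelled cells, fix a sham aliquot, an aliquot one minute after the pulse and another ten minutes later to look for recovery. This timing is the critical part, so have the fixative measured out. Include another osmotic pair as your positive control.
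4. Use 4% paraformaldehyde for 15 minutes at room temperature for all groups, and wash twice in PBS. Leaving out permeabilization and imaging soon are inexpensive precautions.
5. Let the cells settle on poly-L-lysine and image their equators. Fit two exponentials to the membrane decay and keep the component with the larger share of photons.
6. Divide each result by that of the identically fixed sham. Do not turn it into absolute tension with either a live calibration or the osmotic pair.

Should ultrasound shorten the lifetime, repeat the live and fixed comparison with a tension-lowering treatment before interpreting it. Run the osmotic test now, and make one-minute fixation your routine if it passes.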